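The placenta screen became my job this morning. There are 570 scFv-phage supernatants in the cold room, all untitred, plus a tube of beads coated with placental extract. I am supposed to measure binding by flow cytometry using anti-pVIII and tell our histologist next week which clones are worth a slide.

Most people would start by washing off free phage so they can't compete for antibody. But stuck phage would remain, and I might mistake high yield for binding. That competition probably helps me by absorbing excess antibody while leaving binders visible. I'll therefore add anti-pVIII at 1 µg/mL to the overnight mixtures as they stand, shake for an hour, and then spin, wash and add secondary. The evidence is narrow, so first I'll check whether this gives a more level baseline than early washing across scFv-free phage dilutions, and whether a known binder still stands out.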